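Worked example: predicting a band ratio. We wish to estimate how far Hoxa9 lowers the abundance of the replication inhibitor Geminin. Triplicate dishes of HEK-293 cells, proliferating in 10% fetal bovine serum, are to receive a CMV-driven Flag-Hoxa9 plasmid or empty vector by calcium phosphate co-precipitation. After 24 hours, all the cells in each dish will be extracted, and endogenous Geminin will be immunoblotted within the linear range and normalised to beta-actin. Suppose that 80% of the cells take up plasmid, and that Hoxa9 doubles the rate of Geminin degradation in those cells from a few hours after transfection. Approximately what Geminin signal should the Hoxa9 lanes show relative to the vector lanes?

An immunoblot of a whole dish reports the average over all its cells, transfected or not. Within each cell, protein abundance settles at the synthesis rate divided by the degradation rate constant. If synthesis is unchanged, doubling degradation therefore halves the eventual level.

We should check that there is time to approach that level. Hoxa9 acts for roughly 20 hours. Taking a rough average Geminin half-life of several hours, shortened twofold by Hoxa9, this allows several half-lives. Geminin is also cleared at the end of each mitosis and rebuilt from S phase, so little of the protein present before transfection will remain at harvest. This cycling makes the steady-state calculation an approximation, but a serviceable one for an unsynchronised population with similar cell-cycle profiles in both groups.

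The transfected 80% of cells then contain about half their usual Geminin, and the other 20% retain the full amount:

Relative signal = (0.8 × 0.5) + (0.2 × 1.0) = 0.6.

Both groups share the calcium phosphate treatment and serum conditions, so effects of these largely cancel in the ratio. Normalising to beta-actin corrects for loading, and working within the linear range keeps the signal proportional to the amount of protein.

The Hoxa9 lanes should show roughly 60% of the Geminin signal in the vector lanes, a decrease of about 40%.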